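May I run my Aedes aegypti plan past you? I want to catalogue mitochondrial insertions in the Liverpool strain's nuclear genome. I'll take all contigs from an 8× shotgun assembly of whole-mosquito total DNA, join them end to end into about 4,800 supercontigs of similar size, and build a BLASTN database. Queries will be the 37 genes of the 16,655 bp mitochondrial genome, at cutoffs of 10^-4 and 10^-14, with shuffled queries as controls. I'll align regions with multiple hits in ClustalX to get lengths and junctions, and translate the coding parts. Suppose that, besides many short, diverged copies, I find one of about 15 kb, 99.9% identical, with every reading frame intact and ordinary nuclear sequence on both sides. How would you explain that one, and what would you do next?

Let's imagine this insertion proves false and trace how it got through. Shuffled queries and strict cutoffs only guard against chance similarity, and this sequence really is mitochondrial. What they cannot check is its attachment to the flanks.

Whole-mosquito DNA contains many mitochondrial genomes per nucleus, so unless those reads were removed, we expect a nearly complete mitochondrial contig, perhaps missing the awkward AT-rich control region. The assembler might misjoin it to nuclear DNA, but we don't even need that error. We are joining all the contigs end to end ourselves, which automatically gives it nuclear neighbours. A very recent insertion could also be 99.9% identical with intact frames, but that requires an unusual event, whereas our procedure produces this result routinely.

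So we should read it as the real mitochondrial genome, with flanks created by concatenation. First we map both junctions back to the original contigs. If they coincide with our joins, we drop it, then rerun the search on unjoined contigs, since short hits could also have been merged or given false flanks. If a junction lies within an original contig, we look for independent reads and mate pairs spanning it at roughly nuclear depth, and accept the insertion only after PCR and sequencing across both junctions in Liverpool DNA.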